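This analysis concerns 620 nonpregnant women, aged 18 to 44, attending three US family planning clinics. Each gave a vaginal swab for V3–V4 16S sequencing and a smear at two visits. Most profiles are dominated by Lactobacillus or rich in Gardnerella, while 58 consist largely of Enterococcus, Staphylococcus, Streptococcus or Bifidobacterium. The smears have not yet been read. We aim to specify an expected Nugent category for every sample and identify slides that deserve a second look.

We will set the expected category to 0–3 for Enterococcus- and Staphylococcus-dominated samples, because that is how their smears most often score. Converting reads into points would give four for absent lactobacilli and none for cocci, predicting 4–6 and flagging ordinary slides as errors. A small share of Lactobacillus reads does not reliably raise the score.

To classify samples, we will match taxon names to the VALENCIA reference and compare each profile with its fixed centroids, the mean profiles of the community subtypes. Clustering our own data would make the labels depend on who enrolled. For sample proportions p and centroid proportions q, we will calculate the Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq), and take the highest. Weak matches and near ties will be inspected. If centroids are unavailable, the dominant taxon will provide a provisional label.

Community state type IV-C will remain divided into C0 (mixed, with some Prevotella), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus). Scores across IV-C are mixed, so within it only C2 and C4 receive the low prediction, and the rest will be marked uncertain. Lactobacillus-dominated samples will be predicted low, and those rich in Gardnerella or BVAB1 high.

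Readers blinded to sequencing will score the smears. We will tabulate subtype against 0–3, 4–6 and 7–10, reporting numbers of women and samples. Discordant slides will be reread, with rods and cocci recorded separately, before any error is suspected. Outside comparisons will allow for studies using 4–7 and 8–10. Vaginal pH will serve only as support, since C2 and C4 commonly fall on either side of 4.5.

Evidence for these rare subtypes is limited, and some slides will score higher, so our table will serve as the local check. We will not interpret a low score as proof of Lactobacillus dominance or health.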